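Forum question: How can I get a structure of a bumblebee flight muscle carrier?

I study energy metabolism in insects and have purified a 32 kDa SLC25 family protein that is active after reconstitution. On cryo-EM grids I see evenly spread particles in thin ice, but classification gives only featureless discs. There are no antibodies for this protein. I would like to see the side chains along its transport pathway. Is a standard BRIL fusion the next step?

Best answer: Keep BRIL in reserve, since its connections can wobble and wash out side chains. Your protein's cousin, uncoupling protein 1, already has a nanobody recognizing the loop joining helices 4 and 5. If yours is similarly sized and functionally unimportant, graft that segment and its supporting residues in, preserving register without linkers. Modify the nanobody's framework to fit NabFab, the universal anti-nanobody Fab, and include the elbow-stiffening nanobody. This supplies firmly attached mass for alignment. It is untried in insect carriers, so confirm transport and assess your helices in a small dataset.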